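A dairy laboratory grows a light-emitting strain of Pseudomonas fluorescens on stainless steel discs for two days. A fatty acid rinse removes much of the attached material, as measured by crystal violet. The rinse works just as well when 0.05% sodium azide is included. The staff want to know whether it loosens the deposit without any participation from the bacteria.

**1. What must be established first?**

Establish which dose shuts these biofilms down. Expose coated discs to 0.5–10% (w/v) azide, with azide-free controls, and measure light every 15 minutes overnight. Use the smallest dose and briefest pretreatment giving background readings throughout the assay. Azide is potentially lethal, so use a fume hood for weighing and wash it away before acidic staining steps.

**2. Why is the existing result insufficient?**

Cells may remain active at 0.05%. Salmonella biofilms in dilute broth can require about 6% for 2 hours. That is a thinly supported starting point, and another species on steel needs its own titration.

**3. What would show that the bacteria participate?**

Give pretreated discs rinse or vehicle, with azide either maintained or removed, for 2 and 4 hours while monitoring light. Calculate 100 × rinse absorbance / matched vehicle absorbance from blank-corrected values. Detachment that halts under azide and resumes without it supports participation, provided azide alone leaves the deposit intact. Equimolar sodium chloride checks for salt effects.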